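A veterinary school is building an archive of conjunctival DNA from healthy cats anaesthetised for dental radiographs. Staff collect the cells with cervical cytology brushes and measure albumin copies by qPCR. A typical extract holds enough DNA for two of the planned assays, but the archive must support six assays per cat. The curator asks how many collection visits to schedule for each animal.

The telling detail is the cervical brush, which may be limiting yield.

**Should the curator schedule three visits?**
Not yet. A small flocked swab may recover about five times more host DNA, potentially making one visit enough.

**How could something softer collect more?**
Stiffness helps detach cells, but yield also requires contact, retention and release during extraction.

**What should determine the schedule?**
Local yields should, because the evidence is narrow. Randomise the devices to opposite eyes and average the brush-minus-swab Ct differences. Assuming perfect doubling, the gain is 2 raised to that average.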